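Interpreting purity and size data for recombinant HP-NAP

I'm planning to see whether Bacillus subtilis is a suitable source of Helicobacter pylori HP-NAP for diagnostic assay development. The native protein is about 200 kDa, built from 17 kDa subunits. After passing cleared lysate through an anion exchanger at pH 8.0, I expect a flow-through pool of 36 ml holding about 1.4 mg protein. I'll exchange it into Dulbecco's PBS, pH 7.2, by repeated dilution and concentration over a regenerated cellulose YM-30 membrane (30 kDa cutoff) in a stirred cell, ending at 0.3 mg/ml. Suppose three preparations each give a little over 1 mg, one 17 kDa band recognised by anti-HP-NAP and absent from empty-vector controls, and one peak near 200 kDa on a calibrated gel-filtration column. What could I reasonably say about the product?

I'll follow the protein through what it touches. The anion exchanger holds back host proteins and nucleic acids while HP-NAP flows through, so it never meets a harsh eluent. Neither pH 8.0 nor Dulbecco's PBS at pH 7.2 should disturb a robust Dps-family shell, and twelve 17 kDa subunits give 204 kDa, matching the peak.

The stirred cell deserves a closer look. My pool is only about 40 µg/ml, so adsorption could matter, and free subunits could leak through a 30 kDa membrane with every dilution. But regenerated cellulose binds little protein, and the assembled particle is far above the cutoff. Recovering a little over 1 mg from 1.4 mg limits all losses to roughly a quarter, which is ordinary handling loss. Even if all of that were escaped subunits, most of the protein would still be assembled. Stirring and air contact could also cause aggregation, but I would expect material at the void volume, and there is only the 200 kDa peak.

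I also wonder about the host, because B. subtilis has its own Dps-family proteins, Dps and MrgA, with similar subunit and particle sizes. Size alone wouldn't distinguish them. To account for this product, though, they would have to flow through the column, react with the antibody and be missing from the empty-vector controls. That combination is very unlikely, although trace host protein remains possible.

I could reasonably say that B. subtilis reproducibly yields about 1 mg per preparation of soluble, immunoreactive HP-NAP, pure to the gel's detection limit and with a size consistent with the native dodecamer. That is roughly 3.5 to 4 ml at 0.3 mg/ml, with about 75% recovery through buffer exchange. It is suitable antigen to take into assay development, where patient and control sera would establish diagnostic performance.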